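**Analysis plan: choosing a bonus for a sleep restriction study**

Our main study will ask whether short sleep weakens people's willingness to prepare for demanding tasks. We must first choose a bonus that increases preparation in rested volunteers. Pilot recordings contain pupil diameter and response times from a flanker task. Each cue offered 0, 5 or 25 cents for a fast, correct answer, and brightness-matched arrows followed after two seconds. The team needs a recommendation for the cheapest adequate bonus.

**Deciding measure.** The recommendation will rest on pupil slope around arrow onset. Preparation appears to build late, and diameter follows with a delay. Ranking bonuses by mean size relative to a pre-cue baseline could therefore lead us to reject one that works. Size will be secondary.

**Computation.** With bonus labels hidden, we will fix the window's start at the beginning of the grand average's final ascent, expected near −700 ms. It will end at +300 ms, before cognitive responses to the arrows contribute much. For every volunteer's cleaned average at each bonus, we will divide the covariance of time and diameter by the variance of time, giving millimetres per second.

**Decision.** We will select the smallest bonus whose slope reliably exceeds the zero-cent slope in paired comparisons and which also speeds responses. Payment will remain tied to performance, since guaranteed rewards are likely to produce a much weaker effect.

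**Safeguards.** This window has had little validation. We will inspect linearity and move each boundary by 100 ms. If the bonus effect reverses, we will defer the choice.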